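Can a sample spoil its own measurement? Peptides desalted on standard resin can give fewer identifications by mass spectrometry than untreated ones, probably partly because polymers and detergents emerge with them and keep them from ionizing well.

Vaccines containing thimerosal depress the signal in an antibody test of potency, possibly because this preservative injures the test's proteins. A standard without it is spared. In each case, a fellow ingredient interferes with the readout.

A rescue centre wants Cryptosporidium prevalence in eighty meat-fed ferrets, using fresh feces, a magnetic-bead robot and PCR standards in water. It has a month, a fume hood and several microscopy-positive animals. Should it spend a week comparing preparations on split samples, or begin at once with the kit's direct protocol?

The direct protocol assumes that a complex specimen will behave like a pure standard, which fails whenever interfering material survives cleanup. Here the beads stand for the resin, and fecal residue for detergent or preservative. Weak positives may vanish, understating prevalence. Unlike a distorted vaccine curve, an absent signal cannot be recalibrated.

The week is well spent. Cat feces extracted directly can inhibit nearly every PCR, and a solvent wash saves three to four cycles, though ferrets may differ. Shake 100 mg with 1 mL of 2:1 chloroform:methanol in the hood, spin, dry the solids at 40°C, and extract them beside unwashed portions. Adopt the wash if added control DNA is less delayed and known positives amplify at least as early.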